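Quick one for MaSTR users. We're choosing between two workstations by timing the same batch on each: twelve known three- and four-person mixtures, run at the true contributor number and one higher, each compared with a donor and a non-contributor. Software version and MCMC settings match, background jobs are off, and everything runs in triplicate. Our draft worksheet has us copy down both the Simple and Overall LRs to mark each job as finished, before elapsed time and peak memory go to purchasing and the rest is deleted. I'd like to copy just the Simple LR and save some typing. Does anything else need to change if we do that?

Twelve mixtures, two contributor numbers, two comparisons and three repeats come to 144 results per workstation, or 288 altogether. At five to ten seconds per entry, leaving out the Overall LR saves roughly 25 to 50 minutes of typing. That is modest but worth having if the second number contributes nothing.

Does copying less alter the work being timed? The heavy computation should be the MCMC sampling, particularly when four-person mixtures are run as five. That load is set by the profiles and settings, and the software will calculate the same outputs whichever ones someone writes down afterward. Elapsed time and peak memory are therefore unaffected.

Is one number enough to mark completion? The entry only has to show that a job produced its result, and a Simple LR copied from the finished output does that. A very small value or zero for a non-contributor serves as well as a large one for a donor. A second value from the same output adds almost no evidence, and a run that ended abnormally early would also tend to stand out against its two repeats.

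Could the difference between the two LRs matter? They may differ considerably, and the choice would deserve care if you were reporting evidential weight or validating the software. Here, though, purchasing receives only time and memory, and the LRs are deleted. No later calculation or decision depends on either value.

Might the extra column reveal that the machines were doing unequal work? MCMC results vary between runs even on one computer, so LR agreement is a blunt measure of workload. Identical inputs, software version and settings control that directly, while switching off background jobs and running in triplicate deal with timing noise.

The Overall LR column thus costs 288 entries and has no bearing on which workstation you buy. Copy just the Simple LR, and leave everything else as it is.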